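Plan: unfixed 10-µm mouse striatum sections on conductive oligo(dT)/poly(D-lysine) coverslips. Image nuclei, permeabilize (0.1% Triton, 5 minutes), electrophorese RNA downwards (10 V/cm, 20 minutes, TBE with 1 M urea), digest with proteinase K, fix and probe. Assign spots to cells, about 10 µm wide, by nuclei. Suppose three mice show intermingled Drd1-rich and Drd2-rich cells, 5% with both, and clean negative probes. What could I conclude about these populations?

My first question is whether the RNA lands beneath the cell it came from, since the tissue is unfixed and the cells are only about 10 µm wide. In free solution, RNA at 10 V/cm moves at roughly 30 µm per second, crossing the section in under a second. With a diffusion coefficient of a few square micrometres per second, it would spread sideways by a micrometre or two. Tissue slows the descent, but it slows diffusion too, and captured RNA stays put, so the full 20 minutes is not time spent wandering. Some could leak during permeabilization, although large messages bound to proteins and ribosomes move slowly.

I can also check this against the result. Spread approaching a cell width would give many neighbouring cells both transcripts, because the two types are intermingled. Clean negative probes only tell me that nonspecific signal is low, but finding distinct neighbours with just 5% double positives in three mice tells me that sideways movement is modest. Blurring would merge the populations, and I can't see how it would create two from one.

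I am less sure what the 5% represents. A 10-µm section contains overlapping cell fragments and processes, and assignment by nuclei will give some spots to the wrong cell. Only a few percent of cells would need to be affected to explain much of that group, which is quite plausible. It would leave the main separation intact.

I would conclude that the sampled striatum contains two largely distinct, spatially intermingled populations, one rich in Drd1 and one in Drd2, consistent with direct- and indirect-pathway medium spiny neurons. The 5% is apparent coexpression at this detection sensitivity, probably combining real coexpressing cells with assignment errors. I would need in situ hybridization in fixed tissue with three-dimensional cell boundaries only if I wanted to claim those cells as a separate population.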